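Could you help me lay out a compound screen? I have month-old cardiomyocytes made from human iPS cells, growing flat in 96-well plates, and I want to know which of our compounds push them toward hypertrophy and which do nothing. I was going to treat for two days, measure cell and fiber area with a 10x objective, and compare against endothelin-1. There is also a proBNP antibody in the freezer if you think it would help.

Let transcripts decide for every compound. Your images, even with proBNP, can overlook a severalfold rise in NPPA or NPPB, and endothelin-1 itself may produce no enlargement and slightly less fiber area.

Check RNA yield, then treat for 24 hours, serum-free, at nontoxic doses. Include vehicle, endothelin-1 and a moderate agonist such as 10 nM bryostatin-1. Measure both genes by qPCR against two references, ideally in four or five differentiations. Conclude that a compound is inactive only if both controls work and both upper confidence limits sit under a cutoff based on vehicle scatter.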